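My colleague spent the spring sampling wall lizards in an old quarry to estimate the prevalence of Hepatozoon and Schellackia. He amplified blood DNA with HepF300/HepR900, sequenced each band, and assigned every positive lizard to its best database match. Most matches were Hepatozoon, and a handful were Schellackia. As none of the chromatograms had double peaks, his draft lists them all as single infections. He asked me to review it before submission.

Clean chromatograms arise whenever one product dominates, even in a co-infected lizard. These primers preferentially copy Schellackia despite being designed for Hepatozoon, so his Schellackia animals may carry both. He should relabel them "Hepatozoon undetermined" and run HEMO PCR or melt-curve qPCR on their extracts. Meanwhile, with P positives and U unresolved among N lizards, detected Hepatozoon prevalence lies between P/N and (P+U)/N. The claim of single infections should go. How strongly the bias acts is unmeasured, but he can check by amplifying known mixtures.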